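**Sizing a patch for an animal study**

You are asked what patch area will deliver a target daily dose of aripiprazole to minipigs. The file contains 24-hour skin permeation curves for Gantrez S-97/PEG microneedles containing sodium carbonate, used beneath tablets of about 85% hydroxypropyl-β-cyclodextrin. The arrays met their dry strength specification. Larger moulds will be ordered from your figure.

An area scaled straight from these curves could specify a patch that leaves polymer in the animals. Tablets this rich in cyclodextrin can make Gantrez/PEG shed its tips, which neither dry strength nor permeation reveals.

1. Hold the mould order and run the complete patch in excised skin for 24 hours. Evidence on breakage is sparse and its onset unknown, so shorter wear would need its own test.
2. Run glucose in place of cyclodextrin alongside it. Damage under both tablets points to curing, swelling or handling, whereas damage under cyclodextrin alone suggests incompatibility.
3. Magnify the arrays and unwiped skin, because cleaning can remove fragments. For each replicate, calculate 100 × needles missing tips / original needles.
4. Replace an incompatible gel, since removing the solubiliser would sacrifice delivery. Try an aqueous blend of 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight, dried and heated for three hours at 130 °C. Repeat the checks.
5. Estimate area as target daily dose / amount delivered per cm² in 24 hours. Use only data from a pairing that withdraws whole, because changing gels can change delivery.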